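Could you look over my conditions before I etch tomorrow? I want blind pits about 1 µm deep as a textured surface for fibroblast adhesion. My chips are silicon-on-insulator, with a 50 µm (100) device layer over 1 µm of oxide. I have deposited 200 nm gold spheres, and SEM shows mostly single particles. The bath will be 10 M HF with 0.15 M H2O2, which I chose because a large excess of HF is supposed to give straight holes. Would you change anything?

Your device layer is 50 µm thick, so the pits will end about 49 µm above the oxide. At your peroxide level, sideways slit cutting is a concern in films around 12–18 nm thick, where oxide probably blocks the gold's downward path. Your particles will never approach that barrier.

Use the normal bulk criterion, which asks for [HF]/([HF] + [H2O2]) above 0.7. Yours is 10/10.15, or about 0.985, so keep the recipe. Etch one chip under full HF precautions, measure the pit depth in cross section, and adjust the time.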